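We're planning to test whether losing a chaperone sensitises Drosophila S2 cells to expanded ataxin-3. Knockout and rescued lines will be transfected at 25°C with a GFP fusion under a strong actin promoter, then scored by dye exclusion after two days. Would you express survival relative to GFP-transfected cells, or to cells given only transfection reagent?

Your first option makes the reference cells carry a load too. Whenever a control shares some of the treatment's harm, the comparison loses that share. In fly behaviour work, the inactive toxin used as a control for neuronal silencing can itself blunt responses, so the full impairment shows only against animals expressing neither form.

If abundant GFP kills just your knockout, its ratio will rise, masking both sensitivity and rescue. Control proteins can be selectively toxic in proteostasis-deficient fibroblasts, though in S2 cells that's only a suspicion.

Start with reagent-only wells, which let you test it. Run them beside GFP, normal ataxin-3 and expanded ataxin-3 in both lines, and divide each construct by its own line's reagent-only viability. Harmless GFP should score near one in both. If it doesn't, keep the reagent baseline and report all three values.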